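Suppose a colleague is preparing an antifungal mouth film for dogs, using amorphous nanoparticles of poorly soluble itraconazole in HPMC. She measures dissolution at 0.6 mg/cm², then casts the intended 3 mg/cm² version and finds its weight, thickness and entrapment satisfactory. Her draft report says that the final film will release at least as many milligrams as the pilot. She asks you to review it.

That claim needs a measurement. Heavier loading can lower the mass released from such films, unnoticed by her checks. This is known for curcumin–chitosan particles in HPMC and is a risk for itraconazole. She should test both loadings together, comparing milligrams and percentages, and keep HPMC if release is adequate. If it collapses, she should repeat under verified sink conditions, assaying filtered medium, unfiltered medium and spent film. Retained drug would make hydroxypropyl starch the first matrix to try, while recovered release or suspended drug would mean fixing the assay. Withhold approval until then.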